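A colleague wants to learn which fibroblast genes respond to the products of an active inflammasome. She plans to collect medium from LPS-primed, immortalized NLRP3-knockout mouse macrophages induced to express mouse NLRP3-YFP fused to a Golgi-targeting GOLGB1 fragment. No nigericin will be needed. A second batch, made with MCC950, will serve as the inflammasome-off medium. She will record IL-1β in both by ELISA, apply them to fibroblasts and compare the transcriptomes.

The sequencing comparison depends on the second medium being much poorer in inflammasome products, and MCC950 will not achieve that. The GOLGB1 fusion clusters and signals without a trigger, and the drug inhibits it only mildly. Both sets of fibroblasts would receive plenty of IL-1β, so responsive genes could appear unresponsive. Nor would the remaining cytokine show that the fusion bypasses its NACHT domain.

She should make the inhibited batch with 1.56–6.25 µM CY-09, which suppresses this fusion dose-dependently. It goes in 30 minutes before LPS and inducer, and the medium is harvested about 11 hours later. Cells expressing the R258W mutant will confirm that the drug is active. The dose should spare a trimerized pyrin domain, since inhibition there would point to altered priming, viability or downstream steps.

She can then express the ELISA result as 100 × treated/vehicle to document the contrast, and add CY-09 to the vehicle medium after harvest to match carryover. The plan should go ahead with CY-09 replacing MCC950.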